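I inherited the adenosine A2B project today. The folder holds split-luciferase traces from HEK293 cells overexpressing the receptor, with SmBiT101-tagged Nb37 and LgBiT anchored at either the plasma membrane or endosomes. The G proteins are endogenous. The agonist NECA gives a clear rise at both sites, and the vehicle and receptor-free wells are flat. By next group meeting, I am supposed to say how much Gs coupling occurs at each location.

My first impulse is to integrate these curves, but I cannot call them Gs yet. A2B also activates Gq/11, and Nb37 reports a Gq/11-dependent signal too. For this receptor, that can be most of the endosomal response. The flat controls are no help, because leaving out agonist or receptor removes both signals together. I need to see what remains under the Gq/11 inhibitor YM-254890, separately at each site.

I will wash and lift the cells about 24 hours after transfection and spin them at 500 × g for 3 minutes. The pellets go into 20 mM HEPES (pH 7.4), 135 mM NaCl, 5 mM KCl, 0.4 mM MgCl₂ and 1.8 mM CaCl₂, plus 5 µM coelenterazine-h.

Then comes the essential split. **Half of each suspension gets 1 µM YM-254890, which stays in until the last read.** The rest gets matched 0.1% DMSO. I will load white plates at 100 µL per well and allow 30 minutes at 37°C. After a 5-minute baseline, sampled every 30 seconds, I will add NECA or vehicle to wells from both halves and record for 30 minutes.

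For each half, I need ΔLum = mean(L/L₀, NECA) − mean(L/L₀, vehicle), where L is a well's luminescence and L₀ its average baseline. The inhibited curve is what I will present as Gs. Taking it away from the DMSO curve estimates Gq/11. I must overlay the complete traces before integrating, since the brief surface Gq/11 signal can inflate an early peak.

How will I know it worked? The drug should silence a p63RhoGEF recruitment sensor, erase any response left in Gαs/Gαolf double knockouts, and change nothing in Gαq/Gα11 double knockouts.

My slide should admit that support for this approach is limited to overexpression and high agonist doses, and that crosstalk could skew the subtraction. I can claim Gq/11 dependence, but I will not have shown that Nb37 binds Gq/11.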